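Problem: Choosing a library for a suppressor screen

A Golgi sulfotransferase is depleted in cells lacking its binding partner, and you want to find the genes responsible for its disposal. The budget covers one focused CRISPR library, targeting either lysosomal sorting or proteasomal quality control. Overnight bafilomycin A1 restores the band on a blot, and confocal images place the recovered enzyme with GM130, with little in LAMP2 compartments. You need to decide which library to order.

Action: Establish the destination before ordering. Those images could wrongly steer you away from lysosomal sorting. Extended bafilomycin exposure also neutralizes the Golgi and appears to stop some cargo from leaving, while the restored band could reflect blocked transport or blocked digestion.

Prepare parental and partner-null cultures with no bafilomycin. Load them with dextran-coated magnetite for 24 hours and chase for 24 hours, giving half of each genotype E64d, leupeptin and pepstatin A throughout the chase. Homogenize without detergent, collect lysosomes magnetically from the postnuclear supernatant, and check for Golgi and ER carryover. Blot for the enzyme and its small fragments using long exposures, normalizing to LAMP2. Stain matching cultures too, although digestion can erase the epitope.

Decision: Choose the sorting library if mutant lysosomes show excess enzyme with fragments, or if the inhibitors uncover an excess. The inhibited samples matter because ongoing digestion can push the mutant signal below the parental level. If both sets are negative, the route remains unresolved, since inhibitor responses vary between lines. Seek direct evidence of proteasome involvement before buying the other library.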